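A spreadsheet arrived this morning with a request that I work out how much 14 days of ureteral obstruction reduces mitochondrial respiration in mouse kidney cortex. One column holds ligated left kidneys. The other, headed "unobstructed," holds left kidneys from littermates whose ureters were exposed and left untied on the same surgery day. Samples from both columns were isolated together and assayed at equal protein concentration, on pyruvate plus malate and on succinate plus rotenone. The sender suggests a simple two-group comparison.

The "unobstructed" kidneys come from separate mice that had the operation without the ligature. They are time-matched shams, which is the reference this question needs.

I would have hesitated if that column held the opposite kidneys of the ligated mice. Those take on extra filtration and share circulating injury signals, and their mitochondria can be substantially impaired by day 14. Comparing against them can hide a real loss. These control mice had no obstructed kidney, so that problem doesn't arise, and I'll do the comparison as suggested.

I'll average technical replicates to get one value per mouse for each substrate. Then I'll calculate mean ligated minus mean unobstructed, with a Welch 95% confidence interval, since the columns contain different animals. For the percentage reduction, I'll use 100 × (unobstructed mean − ligated mean)/unobstructed mean.

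I can report that as the effect of obstruction on cortical mitochondria from the ligated kidney at this time point. Nobody has asked about the opposite kidney, so I need no further samples.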